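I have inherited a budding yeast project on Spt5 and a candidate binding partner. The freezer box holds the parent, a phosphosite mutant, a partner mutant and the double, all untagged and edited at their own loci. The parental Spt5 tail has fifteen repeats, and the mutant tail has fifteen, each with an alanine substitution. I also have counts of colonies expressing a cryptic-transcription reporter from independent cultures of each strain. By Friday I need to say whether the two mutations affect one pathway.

These counts arise because each mutation gives a colony some chance of expressing the reporter. If the mutations act independently, a double-mutant colony stays negative only by escaping both effects. If they disable the same route, the second mutation adds little.

That reasoning needs the double to contain just two changes. It can fail when substitutions are built on a shortened array, since the missing repeats are a third mutation that may create synergy despite a normal-looking control. My parent and mutant both have fifteen repeats, so the four strains in the box are the right comparison.

I will calculate the positive fraction for each culture and confirm that the parental background is negligible. With single-mutant fractions a and b, I will compare the double against a + b − ab for independence and about max(a, b) for epistasis, showing uncertainty across cultures. Epistasis would support one pathway. A clear excess over independence would favor separate contributions, unless both alleles only partly disable one route. If the intervals cover both predictions, Friday's answer is that we cannot yet tell.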